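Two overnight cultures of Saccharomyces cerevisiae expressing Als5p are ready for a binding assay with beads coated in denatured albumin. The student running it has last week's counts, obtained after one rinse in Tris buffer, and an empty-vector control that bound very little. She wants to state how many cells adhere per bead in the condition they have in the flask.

A bead count reflects everything that happens between flask and magnet. Write it approximately as M = B × h × c × a, where B is binding in culture, h is activation by handling, c is the effect of changing solution, and a is activation during the assay. To read B directly, bring each multiplier to one.

Start with h. Force activates Als5p, and even one spin with careful resuspension can put h between 1.5 and 2, though that estimate has narrow support. Empty-vector cells cannot reveal this because they lack the adhesin.

Growing cells in buffered assay medium makes the rinse unnecessary, which deals with both h and c. Swirl lightly and pipette 1 mL of culture slowly into each tube. To keep a near one, shake with one bead per ten cells at about 170 rpm for a fixed period of up to ten minutes. Then M estimates B.

She can find her own h by dividing the count for cells pelleted and returned to their medium by the count for unspun cells.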